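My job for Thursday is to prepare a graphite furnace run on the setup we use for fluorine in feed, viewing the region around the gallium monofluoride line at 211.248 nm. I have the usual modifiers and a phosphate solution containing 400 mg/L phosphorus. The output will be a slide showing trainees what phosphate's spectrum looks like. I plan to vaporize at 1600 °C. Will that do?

If I were quantifying fluorine, I would choose about 1300 °C. Heating to 1600 °C adds no GaF sensitivity, and in simple fluoride solutions it brings on a calcium loss and enlarges phosphate's positive error.

But no concentration will come out of this run. Phosphate's structured spectrum is the very thing I want people to see, and it is much stronger at 1600 °C. Turning the furnace down would just give me a fainter picture. I'll run it hot as planned and mark the GaF position on the slide.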